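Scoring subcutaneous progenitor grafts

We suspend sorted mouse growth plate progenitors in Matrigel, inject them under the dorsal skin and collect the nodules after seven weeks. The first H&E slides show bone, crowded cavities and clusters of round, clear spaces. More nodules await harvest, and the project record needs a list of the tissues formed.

Most people would start by recording fatty marrow, but residual gel can imitate adipocytes, and inflammation can imitate marrow.

1. Freeze part of each nodule, because paraffin processing extracts lipid.
2. Stain for perilipin and, on frozen sections, with Oil Red O. Include identically processed fat to make negatives meaningful.
3. Count only perilipin-rimmed spaces backed by lipid staining. Double negatives are non-adipocytic and probably gel, although that is inferred by exclusion.
4. Require mixed blood precursors, megakaryocytes and sinusoids before writing "marrow-like," since neutrophils and macrophages also crowd cavities.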